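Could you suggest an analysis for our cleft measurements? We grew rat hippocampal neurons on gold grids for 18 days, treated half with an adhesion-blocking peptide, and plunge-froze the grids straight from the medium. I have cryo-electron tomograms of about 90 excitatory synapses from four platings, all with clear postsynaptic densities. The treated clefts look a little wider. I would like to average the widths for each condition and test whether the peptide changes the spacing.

Your plan to average by condition is sound. Extra sorting becomes necessary when terminals have been isolated by homogenization. Some then retain only an open patch of postsynaptic membrane, and their clefts can be roughly 30% too wide despite a convincing density. Your neurons were frozen where they grew, so the postsynaptic membranes belong to whole cells and that source of widening is absent.

Go ahead with the ordinary comparison.

1. Code the files so that whoever measures them cannot tell which received peptide.
2. Choose one pair of membrane landmarks and state it. Distances between bilayer centers run about 4–5 nm larger than those between facing surfaces.
3. Measure perpendicular to the membranes at several positions, and average these to one value per synapse.
4. Within each plating, subtract the control mean from the treated mean.
5. Report the average of the four differences with its confidence interval, treating platings as your replicates.

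If the increase repeats across platings and the interval excludes zero, you can reasonably attribute it to the treatment.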